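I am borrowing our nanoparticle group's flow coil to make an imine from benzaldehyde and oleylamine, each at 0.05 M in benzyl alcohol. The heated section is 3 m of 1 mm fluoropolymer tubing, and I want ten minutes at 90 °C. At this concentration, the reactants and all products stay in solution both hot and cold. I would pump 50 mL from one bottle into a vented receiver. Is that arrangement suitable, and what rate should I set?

Yes, it is suitable, and the rate is about 0.24 mL/min.

You may see the coil's owners using an extra inlet. When they make ceria from cerium acetate in benzyl alcohol and oleylamine, the mixture blocks the tube if fed alone, and pumping in water keeps it open even though the water boils. That reaction puts solid particles into a narrow passage. Yours shares two ingredients with it, but you say everything remains dissolved, including after cooling. With nothing to deposit, ordinary single-phase flow is the right choice.

Tubing of 1 mm bore holds about 0.785 mL per meter, so your heated section holds about 2.4 mL. Dividing that by ten minutes gives the pump setting, and your 50 mL will take about three and a half hours.

Set up in a fume hood with the outlet secured, prime with benzyl alcohol and bring the bath to temperature. Then switch to your one feed bottle, discard the displaced priming solvent and collect the product solution.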